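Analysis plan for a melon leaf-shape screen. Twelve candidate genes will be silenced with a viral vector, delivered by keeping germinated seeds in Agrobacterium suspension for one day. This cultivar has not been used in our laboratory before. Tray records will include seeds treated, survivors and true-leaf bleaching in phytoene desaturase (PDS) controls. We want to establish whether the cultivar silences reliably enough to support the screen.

Suitability will be judged only after bacterial density has been optimised. With lengthy seed exposure, the customary leaf-infiltration OD600 of 1.0 can depress silencing severalfold, making a responsive cultivar appear unsuitable.

Replicate PDS batches will receive OD600 0.2, 0.4, 0.6, 0.8 or 1.0 in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Soak time will be fixed, and no vacuum, wounding, surfactant or antioxidant will be applied. Our provisional choice is 0.4, although it has not been established as the optimum for this melon.

The primary outcome will be usable bleached seedlings at two weeks divided by seeds treated. Dead seedlings will remain in the denominator. Density will be analysed as a categorical factor, because a straight-line fit could hide an intermediate peak. Each density will have its own empty-vector control, since heavy inoculation can itself produce symptoms resembling bleaching.

The highest-yielding density will be carried into the screen. Bleaching frequency does not indicate depth of knockdown, so candidate transcripts will be measured in leaves by RT-qPCR.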